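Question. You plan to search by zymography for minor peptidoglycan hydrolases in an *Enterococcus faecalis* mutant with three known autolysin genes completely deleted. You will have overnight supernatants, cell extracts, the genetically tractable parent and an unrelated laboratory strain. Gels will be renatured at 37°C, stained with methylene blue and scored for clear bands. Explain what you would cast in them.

Model answer. The known autolysins might be expected to swamp faint bands, but their genes are gone.

More important is that the assay records destruction, while the activity sought is merely damage. An endpoint that needs a large effect overlooks agents with small ones. Corals exposed to the solvent dimethylformamide, for example, can pass survival and bleaching checks while expelling their digestive filaments, through a mechanism still unknown. Here a weak enzyme may nick parental walls without clearing them, probably because abundant cross-links retain the fragments, and would be declared absent.

I would therefore weaken the substrate within the parent's background, which can turn a blank lane into a band. Deleting the class A penicillin-binding protein genes *ponA*, *pbpF* and *pbpZ* reduces cross-linking. The unrelated strain is no shortcut, as an enzyme may barely digest another strain's walls. I would autoclave washed exponential-phase cells and embed them at about 0.2%, with parental cells as a comparison. Wall polymers are necessary for some hydrolases and obstruct others, so I would cast separate gels with untreated and trichloroacetic acid-stripped cells.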